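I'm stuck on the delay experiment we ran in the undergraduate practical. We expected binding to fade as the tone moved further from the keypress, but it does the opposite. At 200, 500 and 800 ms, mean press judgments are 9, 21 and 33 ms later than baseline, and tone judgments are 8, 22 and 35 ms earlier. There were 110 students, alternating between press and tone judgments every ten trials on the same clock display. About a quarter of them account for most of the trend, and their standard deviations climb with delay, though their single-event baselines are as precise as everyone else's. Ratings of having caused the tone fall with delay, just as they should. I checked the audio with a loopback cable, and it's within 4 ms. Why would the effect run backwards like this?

My best bet is that some students sometimes report the wrong event. Reporting the tone on a press trial makes the answer late by the whole delay, and the reverse mistake makes it equally early. Your shifts are nearly symmetrical and about 4% of each delay, which is what mix-ups on 4% of trials would give, or roughly one trial in six for that quarter of the class. It also explains their growing standard deviations and normal baselines, where there is only one event to report.

Plot those students' trial errors at 800 ms. Look for a main hump near zero and a small one near +800 ms for presses or −800 ms for tones, then see whether the strays cluster just after instruction switches. A single hump that slides and broadens would instead suggest that they are blending the two times.

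Real binding on only some trials can also give two humps, so fit each student's data with a mixture model allowing wrong-event reports, fixing its components from their baselines and the delay. Compare it by AIC with a no-binding model and causal-inference models, where blending depends on how related the events seem. Report the mix-up rate, and group results with and without students best fitted by the mixture, labelling that exclusion exploratory. Medians make a quick check, but trimming can delete real binding and will miss mix-ups at 200 ms, where the humps overlap. Be prepared for little binding to remain, though mix-ups don't prove it is absent.

Next time, use longer separate blocks with practice after each switch, name the target on every response screen, and occasionally ask which event they were judging.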